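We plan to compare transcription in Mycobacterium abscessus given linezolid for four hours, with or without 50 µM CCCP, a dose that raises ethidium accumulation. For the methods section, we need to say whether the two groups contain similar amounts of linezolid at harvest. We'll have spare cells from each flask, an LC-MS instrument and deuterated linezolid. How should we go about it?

Ion suppression by CCCP is the obvious concern, but your deuterated linezolid, used as an internal standard, will correct for that.

Your design also pairs an inhibitor proven on a dye with a measurement of something else. That misleads when a flat result is used to identify a mechanism: CCCP can leave linezolid unchanged despite genetic evidence for a proton-driven pump, wrongly steering people toward ATP-driven ones. You, however, are asking only how much drug these cells contain. Even if a pump carries on unnoticed, equal contents are still equal contents.

Simply compare the two groups directly. Sample each flask at harvest, wash twice in the cold, and extract. Normalize pellet and initial medium signals to the standard, then divide the pellet value by the product of the medium value and optical density. Report the ratio between groups, with its confidence interval across biological replicates.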